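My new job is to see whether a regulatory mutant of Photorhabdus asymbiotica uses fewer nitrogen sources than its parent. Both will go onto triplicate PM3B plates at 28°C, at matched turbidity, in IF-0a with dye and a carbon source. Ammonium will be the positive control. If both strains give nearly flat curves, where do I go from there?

Unequal inocula are the obvious concern in a mutant comparison, but the turbidities will be matched.

Both strains, though, depend on one off-the-shelf background. When that background holds an organism down, a real difference can vanish, because neither side has much signal to lose. I could end up declaring the regulator irrelevant.

For Photorhabdus, one laboratory reports just such a problem: IF-0a inhibits growth and respiration, by an unknown mechanism. Its strains also failed to use inorganic nitrogen, so my positive control could stay blank even in a suitable fluid.

My next run should therefore use ammonium-free M9 salts at pH 6.8, with 1× Dye Mix A and 20 mM D-mannose. The 0.05% Casamino Acids used for carbon plates must stay out, since it would feed nitrogen to every well. I'll drop ammonium as the control, and check that the parent responds to glutamine or glutamate above the no-nitrogen well before comparing the mutant.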